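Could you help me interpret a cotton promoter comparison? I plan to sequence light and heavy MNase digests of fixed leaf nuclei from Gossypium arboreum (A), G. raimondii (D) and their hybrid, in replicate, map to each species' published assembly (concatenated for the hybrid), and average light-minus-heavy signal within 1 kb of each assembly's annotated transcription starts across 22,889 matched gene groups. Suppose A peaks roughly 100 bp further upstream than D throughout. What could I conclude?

You could conclude that the peaks sit at different distances from the annotated starts, but not yet that A and D promoters differ in chromatin organization. A uniform shift of about 100 bp could come entirely from the annotations.

Each profile takes its zero from a separately built set of gene models. If the D models include 5′ untranslated regions while many A models begin at or near the start codon, the A zero lies too far downstream, and an identically placed accessible region will appear further upstream. Plant 5′ untranslated regions are often roughly 100 to 200 bp long, so this could account for the whole effect. Replicates and 22,889 gene groups would only make such an offset more precise. The hybrid does not resolve it either, because its A and D reads inherit the same two annotations.

First compare the distance from annotated start to start codon across your matched genes in each assembly. Then replot both species against a shared landmark, such as the aligned start codon of one-to-one orthologs, or transfer one annotation onto the other genome. Better still, map transcription starts in both species by the same method, such as CAGE on leaf RNA.

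If the peaks then coincide, the shift came from the gene models. If it persists against consistently measured starts, you have evidence for a real difference in where promoter accessibility lies.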